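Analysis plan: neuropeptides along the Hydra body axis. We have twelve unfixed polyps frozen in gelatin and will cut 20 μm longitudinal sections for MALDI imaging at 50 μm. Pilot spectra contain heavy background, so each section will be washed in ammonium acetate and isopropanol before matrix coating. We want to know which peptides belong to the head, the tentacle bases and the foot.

The usual next move would be a nitrogen stream or a desiccator. Either can crack a delicate body wall enough to distort a 50 μm map, probably because the retreating liquid surface pulls on the tissue. We will use supercritical CO₂ drying, which eliminates that surface.

After 10 s in ice-cold 150 mM ammonium acetate and 30 s in pure isopropanol, sections will go, **still wet**, under isopropanol in a critical point dryer. We will fill with liquid CO₂, purge for 4 min or until the solvent is gone, and hold above 1200 psi and 31 °C for 4 min. We will bleed the warm chamber slowly to 550 psi and vent, then sublime matrix and humidify it to extract peptides.

Support for this approach is qualitative and comes only from planarians. We will therefore first dry adjacent Hydra sections by all three routes, photographing them before washing and after drying. We will score cracks, peptide intensity and signal outside the tissue. If ordinary drying leaves Hydra intact, we will use it instead.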